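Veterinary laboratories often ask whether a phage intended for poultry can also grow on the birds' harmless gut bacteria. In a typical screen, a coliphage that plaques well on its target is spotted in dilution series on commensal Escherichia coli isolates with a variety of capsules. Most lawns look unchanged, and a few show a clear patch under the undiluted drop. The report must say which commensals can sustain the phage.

A lawn reveals replication only when infection spreads well enough in agar to make a plaque. An unchanged lawn therefore leaves replication in liquid untested, while clearing can occur with or without progeny. Optical density cannot close the gap, because a culture may grow normally while releasing phage. Hidden hosts occur in Acinetobacter baumannii. Evidence for extending this to other encapsulated bacteria is thin, and Salmonella can look more susceptible on agar, so check each plaque-free isolate directly.

First, secure an indicator on which the phage makes countable plaques. Here the target strain will serve. Everything depends on this choice, since without an indicator a negative titration means nothing.

Next, inoculate three 6 ml LB cultures per isolate with a hundredth volume of overnight growth, and add phage to roughly 10^4 PFU/ml. Prepare three controls as well. The target with phage confirms that amplification works, phage without cells measures carryover, and cells without phage reveal prophages or inhibitors active on the indicator.

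Shake at 37°C for three days, passing 1:100 into new broth each day. Withdraw samples before each passage and at the finish. Remove cells by filtration, or with chloroform if the phage tolerates it, and count plaques on the indicator.

An input P0 that never multiplies falls to P0/100^k or less after k passages. Two passages leave around 1 PFU/ml, far beneath the 200 PFU/ml limit of a 5 µl spot. When controls are clean and titres stay detectable and well above carryover, enter "replicates in liquid". When phage is lost but prospers on the target, enter "no infection detected". A delayed rise, or one confined to a single culture, may reflect a mutant and calls for a repeat from the original stock.

Finally, present plate and broth findings separately. Any commensal that already gives discrete plaques is a host and needs no passaging.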